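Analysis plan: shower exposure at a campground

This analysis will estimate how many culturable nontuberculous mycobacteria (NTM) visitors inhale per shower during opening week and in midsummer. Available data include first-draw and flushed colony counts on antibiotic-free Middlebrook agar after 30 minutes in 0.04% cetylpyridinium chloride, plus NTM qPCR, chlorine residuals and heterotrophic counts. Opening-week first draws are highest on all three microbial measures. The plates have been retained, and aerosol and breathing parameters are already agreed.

Dose scales directly with concentration, so colony identity will be established before modeling. In water with abundant background bacteria, treatment survivors can inflate presumptive NTM counts tenfold or more. Matching qPCR results do not exclude this, as idle plumbing encourages both populations.

1. Samples with heterotrophic counts in the thousands per milliliter will be considered suspect. That boundary is unvalidated, so all samples will undergo identification.

2. At least 10% of colonies, drawn randomly, will go to MALDI-TOF with bead-beating extraction, a mycobacterial library and a positive control. Unmatched isolates will be sequenced and failed subcultures logged separately.

3. Each sample's concentration will be its presumptive CFU/L × (its NTM isolates ÷ its isolates analyzed). Fractions will never cross seasons or flush stages.

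4. Dose will equal that concentration multiplied by the liters of water inhaled as aerosol per shower.

Where adjusted counts are low despite high qPCR, we will present both and label the culture compromised. Masking and treatment losses could make those doses underestimates.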